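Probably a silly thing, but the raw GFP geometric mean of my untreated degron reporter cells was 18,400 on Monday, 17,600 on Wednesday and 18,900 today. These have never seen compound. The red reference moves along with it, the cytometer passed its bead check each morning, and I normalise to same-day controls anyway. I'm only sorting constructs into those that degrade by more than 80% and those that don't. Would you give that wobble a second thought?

No. Those readings are all within about 4% of their mean, which is ordinary day-to-day variation. The red reference moves with GFP and you normalise to same-day controls, so the wobble should largely cancel out.

Keep the same cytometer settings and gates, subtract the background from non-fluorescent cells, and compare each construct's treated GFP/red ratio with its own vehicle control. I'd only repeat constructs that land close to your cutoff, say 75 to 85% degradation, since ordinary well-to-well noise could put those on either side.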